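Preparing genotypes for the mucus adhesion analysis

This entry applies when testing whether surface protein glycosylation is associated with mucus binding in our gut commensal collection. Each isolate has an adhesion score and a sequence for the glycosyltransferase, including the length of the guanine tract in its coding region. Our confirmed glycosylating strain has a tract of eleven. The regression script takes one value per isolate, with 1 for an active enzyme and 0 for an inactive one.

1. Compute length minus eleven, and store frame apart from function. An intact frame does not guarantee activity.
2. Code 1 for a difference of zero in an otherwise identical gene, because that allele is proven.
3. Code 0 for differences not divisible by three, since these shift the frame. Exempt shifts late enough to spare the enzyme.
4. **Leave eight, fourteen and other untested in-frame lengths missing.** They change the number of residues, and one extra glycine can stop an enzyme working. Coding them 1 could mix unmodified isolates into the active group, weakening or distorting the adhesion association. Coding them 0 is also unjustified, as the evidence involves only one enzyme.
5. Assay several independent isolates per missing length, with active and frameshifted controls. Reconfirm the tract and acceptor protein, since either can switch, and denature samples to avoid masking by sugars.
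6. Fill in lengths that give consistent results. Otherwise, check other pathway genes, which may explain the disagreement.
7. Run the regression and state how many isolates remain excluded, so readers know which alleles it covers.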